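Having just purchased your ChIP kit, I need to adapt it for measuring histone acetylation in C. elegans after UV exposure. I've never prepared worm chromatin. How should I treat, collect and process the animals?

Grow synchronized young adults, roughly 20,000 to 50,000 per condition, and prepare the chromatin yourself before joining the kit at the immunoprecipitation step. Use L4 or younger animals if embryos would confound the result.

Wash off bacteria with M9, since they absorb UV, and spread the worms on unseeded plates. Irradiate with lids off at 254 nm, starting around 100 J/m² and piloting 50 to 400. Recover on food, collecting at perhaps 0, 1 and 4 hours alongside mock-treated controls.

Wash three times, drip the worms into liquid nitrogen and grind to a powder, because the cuticle impedes fixation and lysis. Thaw directly into 1% formaldehyde in PBS for 10 minutes at room temperature, quench with 125 mM glycine for 5 minutes, then pellet and wash cold. Resuspend in lysis buffer, keeping protease inhibitors and 10 mM sodium butyrate present throughout.

Sonicate to 200 to 500 bp, checking a decrosslinked aliquot, and clear by centrifugation. Start with 5 to 10 µg chromatin and 2 to 5 µg antibody, following the manual's detergent limits, as these vary between kits. Include input, IgG and total H3.

Optimize shearing on spare worms first. Keep amplicons near 100 bp and normalize each sample to its own input, because UV lesions impede PCR.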